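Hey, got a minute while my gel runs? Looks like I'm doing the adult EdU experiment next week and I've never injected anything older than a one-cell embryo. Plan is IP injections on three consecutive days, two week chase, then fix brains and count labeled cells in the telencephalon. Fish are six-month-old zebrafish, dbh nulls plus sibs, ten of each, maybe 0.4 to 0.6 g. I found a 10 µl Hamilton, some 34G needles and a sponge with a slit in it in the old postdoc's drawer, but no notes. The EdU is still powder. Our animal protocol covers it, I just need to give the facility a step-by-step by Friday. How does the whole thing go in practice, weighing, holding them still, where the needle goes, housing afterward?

Use half the usual tricaine, since 160 mg/L often kills adult dbh nulls. I'd inject 10 µl/g of 10 mM EdU, or 4 to 6 µl per fish, at the same time each day. Dissolve 5 mg in 2 ml sterile PBS, warming gently, and freeze aliquots.

- Fast fish for 24 hours initially, then feed a few hours after each injection.
- Anesthetize nulls and sibs singly in 80 mg/L tricaine, pH 7, until unresponsive to a tail pinch. Allow extra time. If one stays responsive, let it recover and ask your vet rather than strengthening the bath. This dose isn't established for daily injections, so try all three days on one null first.
- Blot, weigh in a tared dish of water, and place belly up in the wet sponge.
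- Insert the needle on the midline between the pelvic fins, angled shallowly toward the head, 1 to 2 mm deep. Inject slowly and wait five seconds to limit leakage.
- Return to system water within a minute and watch until swimming normally. If breathing stalls, pipette water over the gills.
- House singly off system at 28 °C with daily water changes, collected as EdU waste. Return to the rack two days after the last dose.
- Check daily, euthanizing for persistent swelling, bleeding or loss of balance.
- Fourteen days after the last dose, euthanize and fix heads, skulls opened, in 4% PFA overnight at 4 °C.

Practice on spare fish with phenol red in PBS to reveal leaks, and alternate genotypes so your improving technique doesn't bias the counts.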